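Patch clamping records a cell's currents through a glass tip sealed to its membrane. I read that one engineered human line forms membrane blisters when pipetted or given fresh medium, probably owing to an unintended mutation. The steps that ready it for sealing thus hinder the seal.

I also read about drugs that halt ribosomes so that their partners can be detected. Long, heavy treatment can lose the partner's signal, probably by provoking a shutdown of translation. Both preparations stir up a reaction that defeats their purpose.

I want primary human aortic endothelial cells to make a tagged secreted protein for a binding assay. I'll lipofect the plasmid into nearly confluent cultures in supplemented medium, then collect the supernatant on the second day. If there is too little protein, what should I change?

Pushing in more plasmid would resemble pipetting harder or doubling the drug. The reaction here is probably DNA sensing through TBK1/IKKε, which suppresses expression, and I could mistake it for poor secretion.

Unlike those cases, mine calls for an inhibitor as well as restraint. MRT67307 lifts transgene protein roughly four- to fivefold in complete medium, though I'll need to confirm the gain in supernatant. I'll keep DNA to 2.5 µg per million cells, add 5 µM inhibitor at lipofection, and renew it after rinsing at four hours. At 24 hours I'll wash it away, and collect the next day's drug-free medium.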